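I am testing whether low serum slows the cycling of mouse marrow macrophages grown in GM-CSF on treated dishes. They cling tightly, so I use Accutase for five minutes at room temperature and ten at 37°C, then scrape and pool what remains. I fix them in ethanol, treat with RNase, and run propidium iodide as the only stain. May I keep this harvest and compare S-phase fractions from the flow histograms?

Detachment enzymes act on proteins exposed at the cell surface, so they can change flow signals that depend on those proteins. Warm Accutase can dim CD11b, for example, which is why measuring its intensity calls for ten minutes at room temperature followed by gentle scraping. Your only signal comes from DNA, and no gate relies on a surface antibody, so keep your harvest. Exclude debris and doublets, fit the same cell-cycle model to every histogram, and compare S-phase fractions between serum conditions across independent marrow preparations.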